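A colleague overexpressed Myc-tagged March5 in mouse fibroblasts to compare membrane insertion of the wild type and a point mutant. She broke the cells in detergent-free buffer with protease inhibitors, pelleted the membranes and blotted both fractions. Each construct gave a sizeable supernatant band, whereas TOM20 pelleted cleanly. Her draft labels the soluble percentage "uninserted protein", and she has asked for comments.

Tagged March5 can come out of mitochondria during fractionation despite having four membrane spans, even while TOM20 stays put. Her "uninserted" protein may thus have been properly inserted until lysis, and then removed, possibly by p97/VCP.

She should lyse matched samples on ice with vehicle or the p97 inhibitor NMS-873, initially at 10 µM. After clearing nuclei and spinning at 3,000 × g and 100,000 × g, she should compare supernatant signal as a share of all three fractions. A drop would suggest a preparation artifact. The drug's independent effect remains uncertain, so both constructs also need imaging in intact cells.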